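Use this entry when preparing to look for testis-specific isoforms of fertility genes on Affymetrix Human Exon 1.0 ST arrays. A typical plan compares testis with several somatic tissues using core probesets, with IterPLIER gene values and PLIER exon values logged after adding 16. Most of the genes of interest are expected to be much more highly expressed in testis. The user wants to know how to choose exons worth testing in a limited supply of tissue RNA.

Expect this plan to report widespread exon skipping in testis-enriched genes. With these settings, about 90% of significant exons in up-regulated genes are called skipped, while about 95% in down-regulated genes are called included. It looks like a splicing program tied to expression, but the processing creates it, and chasing it will waste RNA.

The immediate trouble is that IterPLIER gene values tend to move further than PLIER exon values from the same genes. IterPLIER probably overstates the change, although the offset may be damping the exons instead. You can fix the problem without settling which.

To diagnose and correct it, follow these steps.

1. For each exon, subtract the gene's log2 change from the exon's log2 change, testis versus somatic tissue. This is the splicing index.
2. Correlate the index with gene log2 change over all analyzed exons. Include genes beyond the fertility list, so that both directions of change are represented.
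3. Count skipped and included calls separately for genes higher and lower in testis. If the correlation approaches -0.4 or goes beyond it and the imbalance reverses between groups, put the calls aside.
4. Return to the raw files and summarize both genes and exons with RMA. Use its log2 output with no offset. This is the essential correction. Removing weakly expressed features or moving from p < 0.05 to p < 0.001 leaves the skew intact.
5. Repeat steps 1 to 3. Expect a correlation close to zero and skipped to included ratios of roughly 30:70 to 70:30, perhaps with fewer calls. A very small correlation is acceptable even if statistically significant.

RMA has not been shown to pick out individual events more accurately, so bench confirmation remains part of the job. Once the correlation is within about 0.1 of zero and the counts are reasonably balanced, spend the testis RNA on RT-PCR of the best RMA candidates.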